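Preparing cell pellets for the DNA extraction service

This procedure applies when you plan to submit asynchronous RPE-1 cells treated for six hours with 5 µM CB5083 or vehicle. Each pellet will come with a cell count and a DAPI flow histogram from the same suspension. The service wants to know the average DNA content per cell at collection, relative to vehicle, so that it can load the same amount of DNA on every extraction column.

Use the ordinary DNA histogram for this job. It becomes misleading when someone takes it as evidence that CB5083-treated cells are cycling normally, since the drug lowers synthesis and greatly delays S phase while the six-hour profile appears undisturbed. Work that interprets retained CDC45 therefore needs EdU labeling before treatment and a chase against vehicle. The service asks only how much DNA the cells contain at collection, which DAPI measures however fast they were replicating.

1. Harvest each culture into a single-cell suspension, including any loosely attached cells. Mitotic cells detach easily, and losing them would change the sample.
2. Mix well, count the cells, and remove an aliquot for staining before pelleting the remainder. The count and histogram must describe the material that you submit.
3. Fix all aliquots in cold 70% ethanol in the same way, because differences in fixation can alter dye binding.
4. Wash, then stain equal cell numbers in equal volumes of one DAPI solution. A constant ratio of dye to cells keeps intensities comparable.
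5. Run the tubes in one session at a low flow rate, with linear scaling and unchanged detector settings. This keeps the peaks narrow and the signal proportional to DNA.
6. Remove debris and doublets using scatter and pulse shape. Two G1 cells stuck together would otherwise count as one cell with twice the DNA.
7. Divide each sample's mean singlet DAPI signal by the vehicle mean. Use the mean because total DNA is the sum over all cells, whatever their phase.
8. Multiply that ratio by the number of cells in the pellet. The product expresses its DNA in vehicle-cell equivalents, which lets the service match column loads.
9. Write the count, ratio and product on the submission form, and send the pellets. Where the ratio is close to one, ask the service to load equal cell numbers.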